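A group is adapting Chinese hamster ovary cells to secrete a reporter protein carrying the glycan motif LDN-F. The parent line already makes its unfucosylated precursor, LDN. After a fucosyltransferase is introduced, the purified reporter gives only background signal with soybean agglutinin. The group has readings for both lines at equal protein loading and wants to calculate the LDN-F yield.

The lectin detects accessible GalNAc, so lost signal reflects GalNAc masked by fucose plus GalNAc now absent. One reading cannot determine both terms. In plants, hybrid FucT9a gives substantial fucosylated terminal GlcNAc and limited LDN-F, whereas schistosome FucTD and FucTE give mostly LDN-F, yet all suppress binding. That limited evidence cannot predict hamster cells.

Mass separates the terms. Release the glycans, digest unfucosylated antennae with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase, and compare spectra before and after. Both fucosylated products survive, with LDN-F 203 Da heavier. Its approximate share is its peak intensity divided by total glycan intensity after digestion.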